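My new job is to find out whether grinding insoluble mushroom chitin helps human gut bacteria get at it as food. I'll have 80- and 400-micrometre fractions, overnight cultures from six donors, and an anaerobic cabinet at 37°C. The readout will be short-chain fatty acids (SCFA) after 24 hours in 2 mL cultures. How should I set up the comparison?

I can't change how reachable this food is without also changing how much solid surface sits in the tube. Things added for one purpose impose other effects too, and a nothing-added control lumps them all together. Fly geneticists run into this when a silencing RNA aimed at no gene still switches on an energy sensor, possibly just by engaging the silencing machinery.

So I need my own version of a targetless RNA: a particle nobody can eat. Otherwise I might report better digestion of chitin when part of the gain is just scaffolding.

Such particles can raise gut cultures' SCFA a little, and fine ones more, even with 5% glucose and 24 hours to grow. The literature is mixed, and for chitin it's only a suspicion, so I'll measure it. Beside 20 mg of each fraction, I'll run washed glass beads of both sizes at 0, 40, 150 and 500 mg. Every tube in the bead series gets the same glucose, so there's something to ferment. I'll check pH for leached alkali, then compare the two materials' size effects within donors at similar surface area.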